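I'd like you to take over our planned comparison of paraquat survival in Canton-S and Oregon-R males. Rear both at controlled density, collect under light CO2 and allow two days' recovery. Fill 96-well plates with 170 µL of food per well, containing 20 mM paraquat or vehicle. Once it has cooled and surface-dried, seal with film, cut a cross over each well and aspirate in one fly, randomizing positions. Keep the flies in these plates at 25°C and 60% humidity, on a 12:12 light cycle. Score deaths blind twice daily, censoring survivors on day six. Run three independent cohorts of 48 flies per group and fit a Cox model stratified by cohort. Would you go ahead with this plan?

Each fly will spend six days in a very small chamber, so its surfaces matter as much as its food. In a standard well, 170 µL leaves roughly 5 mm of headroom. The cross should admit enough air for one male, and the food far exceeds what he will eat. Some drying is likely, especially at the edges, but the film and humidity limit it, and randomized positions keep it from tracking strain. Cooling and surface-drying before sealing reduce the risk of drowning.

Two days should be enough recovery from light CO2. Paraquat is not volatile, so it should not reach neighboring vehicle wells. It can suppress feeding at 20 mM, and the strains may eat different amounts, but that limits a claim about cellular resistance without invalidating a comparison of survival on this food.

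The film is the remaining concern. You don't specify the type, but many plate seals carry adhesive across the entire underside, which would give every well a sticky ceiling. Flies climb and would touch it repeatedly, while the cut flaps could catch wings during loading. A stuck fly could die of dehydration or be scored as dead while still alive. Strain differences in climbing, together with paraquat's effects on movement, could make these losses unequal across groups. Vehicle wells might reveal the problem, but would not necessarily correct it, and the Cox model would treat those deaths like any others.

I would go ahead with one precaution, which is to use a seal with no exposed adhesive over the wells, such as a film with adhesive-free well windows, cut as you describe. If yours already meets that condition, nothing needs changing. I am fairly confident that a tacky film would risk distorting survival and that the rest of the plan is workable.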